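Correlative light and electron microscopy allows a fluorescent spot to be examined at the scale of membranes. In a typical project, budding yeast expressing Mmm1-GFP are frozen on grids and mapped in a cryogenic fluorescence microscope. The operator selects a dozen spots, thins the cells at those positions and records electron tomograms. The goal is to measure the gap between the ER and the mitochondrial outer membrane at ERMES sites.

Success depends chiefly on target selection. Picking the brightest Mmm1 spots is unreliable, because roughly a quarter of cells with a C-terminal Mmm1 tag contain foci remote from mitochondria and without detectable partner subunits. Brightness is not known to separate these from contacts, and a strain can pass both growth tests and average-count checks while carrying them. A mistake that barely shifts a population mean can here waste hours of milling.

Prepare cells with Mdm12 or Mdm34 tagged C-terminally at the chromosomal locus, together with a fluorescent matrix protein. Before freezing, validate the strain in live, whole-cell stacks with 0.2–0.3 µm steps. On the grid, choose foci that overlap or adjoin mitochondria in individual optical sections. Where Mmm1 is unavoidable, require this association for every target, preferably with a second subunit, and document the proportions of foci rejected and cells affected.

The frequency of stray foci is poorly established outside W303 and should be measured locally. Their cause is unknown, as is whether untagged Mmm1 forms them. Fluorescence identifies a likely contact, and the tomogram must establish its membrane arrangement.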